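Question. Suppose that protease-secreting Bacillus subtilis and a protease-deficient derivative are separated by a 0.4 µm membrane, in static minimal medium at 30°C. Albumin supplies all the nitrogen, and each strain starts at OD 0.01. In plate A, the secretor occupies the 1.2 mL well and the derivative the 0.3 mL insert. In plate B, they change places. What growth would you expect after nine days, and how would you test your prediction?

Model answer. The compartments hold unequal numbers of cells but draw on one pool of nutrient, which only one strain works to release. In such arrangements, cells that consume without contributing can depress everyone's growth, probably because they take nutrient that would have built more producers.

The shared nutrient here is digested albumin. The non-producer fraction is their density times their volume, divided by the sum of those products for both strains. It is 0.3/1.5, or 20%, in A, and 1.2/1.5, or 80%, in B. Treating the plates as equivalent, or B as merely slower, could badly overestimate its yield.

I expect both strains to grow well in A, and possibly neither to grow measurably in B. That severity is a particular fact about Bacillus on protein, and rests on limited evidence. Labs studying other organisms get mixed results, including mixtures that eventually equal or exceed pure producers, so it needs checking in these strains.

I would compare B with secretors in an insert facing cell-free medium, to distinguish suppression from dilution of the digest. I would repeat both pairings for three days on glutamate, where both strains should grow. Finally, keeping one layout, I would test 20%, 50% and 80% non-producers at two albumin concentrations, continuing beyond day nine as needed until each mixture levels off.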